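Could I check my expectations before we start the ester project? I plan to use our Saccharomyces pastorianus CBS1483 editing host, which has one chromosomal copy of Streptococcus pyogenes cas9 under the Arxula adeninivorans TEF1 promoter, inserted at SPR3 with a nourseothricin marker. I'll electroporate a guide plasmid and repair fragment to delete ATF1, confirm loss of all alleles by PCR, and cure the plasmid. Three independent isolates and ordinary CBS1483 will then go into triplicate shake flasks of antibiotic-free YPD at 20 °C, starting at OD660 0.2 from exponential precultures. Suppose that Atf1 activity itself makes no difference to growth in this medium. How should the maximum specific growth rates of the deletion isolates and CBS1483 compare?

If I imagine the deletion isolates growing slowly despite clean PCRs and successful curing, I have to ask what else separates them from CBS1483. They still make Cas9, carry the resistance marker and lack SPR3, so a cost from any of these would appear in all three isolates and look like an ATF1 effect.

Cas9 is the obvious suspect, since strong expression from multicopy plasmids can slow yeast. Here, though, there is one chromosomal copy, and once the guide plasmid is cured, the protein has nothing directing it to cut. I would roughly estimate it at a few tenths of a percent of cell protein or less, with a similarly small growth cost. Flask measurements typically resolve differences of a few percent, so the burden would need to be about ten times larger to matter. The marker should also cost little, and SPR3 functions in sporulation, which these cultures will not undergo.

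I also wonder whether cutting and electroporation could change chromosome copy number in this aneuploid hybrid, which the deletion PCR would miss. That can happen in an individual clone, but the same harmful change in three independent isolates is unlikely. It would more probably show as one outlier.

I therefore expect the deletion isolates and CBS1483 to have essentially the same maximum specific growth rate, within a few percent, and I would proceed as planned. Only if all three were consistently slower would I grow the unedited Cas9 host alongside them to locate the cause.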